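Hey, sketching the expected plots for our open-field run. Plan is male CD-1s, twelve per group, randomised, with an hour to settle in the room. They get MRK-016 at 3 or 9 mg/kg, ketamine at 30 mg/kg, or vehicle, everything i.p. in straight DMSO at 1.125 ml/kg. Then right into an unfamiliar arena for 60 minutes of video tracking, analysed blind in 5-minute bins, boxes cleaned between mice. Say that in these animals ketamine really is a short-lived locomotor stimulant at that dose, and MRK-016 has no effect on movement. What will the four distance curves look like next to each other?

The obvious sketch is three overlapping habituation curves with ketamine rising above them early. Vehicle and both MRK-016 groups start high as the mice explore, fall over roughly 20 to 30 minutes, then level off. Ketamine peaks in about the first 5 to 15 minutes and rejoins the others at roughly half an hour.

What could undo that is the straight DMSO, since it irritates the peritoneum and can depress movement at high doses. To change the picture, though, it would have to slow the mice so much that they barely explored or couldn't respond to a stimulant. You're giving about 1.2 g/kg, or 34 µL for a 30 g mouse. At that amount I'd expect some brief discomfort and perhaps slightly lower activity in the first bins, well short of immobility. Every group gets the same volume, so any dip is shared, and a slightly lower baseline still leaves plenty of room to see ketamine push distance up.

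So the obvious sketch holds. Draw vehicle, 3 mg/kg and 9 mg/kg MRK-016 declining together with overlapping error bars and no dose ordering, and give ketamine an early hump that fades into the same low tail. The difference will be clearest in the early 5-minute bins and more diluted in the 60-minute totals.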